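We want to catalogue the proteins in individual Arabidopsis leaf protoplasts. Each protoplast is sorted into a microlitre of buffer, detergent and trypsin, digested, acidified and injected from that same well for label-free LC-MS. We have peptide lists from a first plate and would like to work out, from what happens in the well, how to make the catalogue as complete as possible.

Include dithiothreitol (DTT) in the digestion mix, and do not alkylate. The reasoning follows from how peptides are identified.

A search finds a peptide only at its expected mass. Unprotected cysteines stay in disulfides or oxidize, so their peptides miss that mass. DTT keeps them reduced during digestion. Reoxidation proceeds mainly through deprotonated thiols, which are scarce in acid. Your peptides remain acidic after digestion, so capping is unnecessary.

Therefore, start with 1 µL of fresh 100 mM TEAB, pH 8.5, containing 1 mM DTT, 0.01% dodecyl maltoside, 3 ng/µL trypsin and, for fewer missed cleavages, 1.5 ng/µL Lys-C. Digest sealed for two hours at 50 °C, acidify promptly to about pH 2 and keep cold. Since nothing caps cysteine, search it as unmodified.

Many recovered peptides belong to proteins already seen, so precursors might rise by a fifth and proteins by under a tenth. Experience differs between laboratories, and plant cells may differ too. Compare 0, 0.5, 1 and 2 mM DTT on similarly sized protoplasts before committing.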